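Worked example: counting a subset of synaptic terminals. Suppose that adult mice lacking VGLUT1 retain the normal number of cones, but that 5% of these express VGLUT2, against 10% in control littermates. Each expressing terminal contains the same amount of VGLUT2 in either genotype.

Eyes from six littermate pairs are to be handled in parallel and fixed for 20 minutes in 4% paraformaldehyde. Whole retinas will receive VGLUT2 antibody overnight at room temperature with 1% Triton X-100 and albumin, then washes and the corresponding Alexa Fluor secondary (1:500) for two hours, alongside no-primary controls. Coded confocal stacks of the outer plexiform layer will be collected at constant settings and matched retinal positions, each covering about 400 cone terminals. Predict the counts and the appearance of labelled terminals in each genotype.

Whether a terminal is detected depends on its own VGLUT2 content. That is unchanged, and staining and imaging are matched, so positive terminals should be equally easy to score in both genotypes. Among 400 terminals, 10% gives 40 and 5% gives 20. Sampling alone would produce standard deviations of roughly six and four per field, respectively, so a difference of 20 should be clear across six pairs. The no-primary controls should show no terminal-shaped labelling.

We expect about 40 labelled terminals per stack in controls and about 20 in knockouts, with the knockout terminals more sparsely scattered but individually just as bright.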